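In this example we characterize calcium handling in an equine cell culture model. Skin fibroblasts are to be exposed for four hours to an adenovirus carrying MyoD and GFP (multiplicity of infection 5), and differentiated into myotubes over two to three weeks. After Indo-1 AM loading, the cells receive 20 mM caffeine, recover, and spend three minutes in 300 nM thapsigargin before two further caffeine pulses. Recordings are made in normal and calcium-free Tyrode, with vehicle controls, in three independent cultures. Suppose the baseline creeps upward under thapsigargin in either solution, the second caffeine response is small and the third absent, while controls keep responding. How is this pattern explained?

Thapsigargin blocks the SERCA pump, so the sarcoplasmic reticulum loses its calcium and cannot refill.

At rest, SERCA continually returns calcium that leaks from the store. Once it is inhibited, the leak is unopposed and cytoplasmic calcium creeps upward. Because this also happens in calcium-free Tyrode, the source must be intracellular. The second caffeine pulse opens ryanodine receptors and releases what remains, giving a small response. That calcium is then removed from the cell, leaving nothing for the third pulse. Continued responses in vehicle controls rule out simple rundown or caffeine desensitisation.

Could the leak be peculiar to virally converted fibroblasts? That would require ordinary muscle stores to be leak-free, but a balance of leak and reuptake is a general feature of the sarcoplasmic and endoplasmic reticulum. Conversion might alter the rate, but the explanation does not depend on the rate, and the controls were made in the same way.

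These myotubes therefore have a functional caffeine-sensitive store that relies on SERCA to offset resting leak and to refill after release.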